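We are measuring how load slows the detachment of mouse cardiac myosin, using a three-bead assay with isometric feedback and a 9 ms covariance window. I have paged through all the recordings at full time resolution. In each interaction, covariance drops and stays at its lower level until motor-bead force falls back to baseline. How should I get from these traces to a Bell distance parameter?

A rushed fit would underestimate the fastest rates by overlooking attachments too brief to detect. The standard dead-time correction handles that.

With feedback data, I also consider whether covariance spikes interrupt attachments while force remains loaded. Such interruptions call for merging across gaps shorter than two windows. Your covariance stays low until the load is gone, so there is nothing to rejoin, and you can proceed normally.

Model each recording's covariance values as two Gaussians, pick out complete unbound-to-bound-to-unbound passages between their means, and refine the transition times at the threshold that best divides the distributions. Keep events lasting at least 18 ms, which is twice your window.

For each one, take the mean motor-bead force from 2 ms after binding until 2 ms before release. Subtract the baseline that follows it. A delay of 4 ms is reasonable if your instrument has settled by then.

Then maximize the sum of ln k(F) − k(F)(t − 0.018 s) over events, where t is duration and k(F) = k0 exp(−Fd/kBT), counting resisting force as positive. The fitted d is your distance parameter.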